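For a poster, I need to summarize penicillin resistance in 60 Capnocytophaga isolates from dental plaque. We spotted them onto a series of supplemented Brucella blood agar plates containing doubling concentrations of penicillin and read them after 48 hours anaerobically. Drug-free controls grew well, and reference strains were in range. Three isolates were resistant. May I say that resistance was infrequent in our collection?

Most people would start with the resistant fraction and a binomial confidence interval, and that is right here. A low penicillin resistance rate in Capnocytophaga needs confirming when it comes from gradient strips, which can read low and pass resistant isolates as susceptible. Your penicillin was in the agar at doubling concentrations, so you already have reference agar dilution results. Write that 3 of 60 isolates were resistant (5%, Wilson 95% interval about 2% to 14%), and state your breakpoint. You can describe resistance as infrequent in this collection.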